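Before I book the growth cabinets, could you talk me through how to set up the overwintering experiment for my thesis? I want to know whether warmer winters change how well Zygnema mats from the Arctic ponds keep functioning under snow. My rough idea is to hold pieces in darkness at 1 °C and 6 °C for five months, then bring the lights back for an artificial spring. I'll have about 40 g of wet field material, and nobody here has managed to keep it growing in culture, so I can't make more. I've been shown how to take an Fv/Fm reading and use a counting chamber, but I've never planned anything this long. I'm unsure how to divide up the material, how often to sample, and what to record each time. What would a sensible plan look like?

Use separate jars for each harvest, and make spring recovery your main result. Learn to run rapid light curves first, because Fv/Fm and pigment can persist in darkness without measurable electron transport.

1. Mix the material gently and weigh out 45 blotted 0.7 g portions, leaving about 8 g for practice, losses and weekly curves during month one.
2. Measure five immediately, and put twenty at each temperature in loosely capped jars of filtered pond water.
3. Harvest five per temperature at months one, three and five, and after two weeks of shared spring conditions (6 °C, 30 µmol photons/m²/s).
4. Record Fv/Fm, a light curve (nine 20-second steps, saturating fresh material), pigmented cells out of 200, dry mass and, with a borrowed optode, oxygen exchange in light and darkness, at one temperature.

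Compare photophysiology only where transport is measurable. Inactive mats may be dormant, so repeat curves through spring.

Sample under dim green light and log temperatures. Book two cabinets per temperature, or swap cabinets and settings monthly to limit cabinet effects.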